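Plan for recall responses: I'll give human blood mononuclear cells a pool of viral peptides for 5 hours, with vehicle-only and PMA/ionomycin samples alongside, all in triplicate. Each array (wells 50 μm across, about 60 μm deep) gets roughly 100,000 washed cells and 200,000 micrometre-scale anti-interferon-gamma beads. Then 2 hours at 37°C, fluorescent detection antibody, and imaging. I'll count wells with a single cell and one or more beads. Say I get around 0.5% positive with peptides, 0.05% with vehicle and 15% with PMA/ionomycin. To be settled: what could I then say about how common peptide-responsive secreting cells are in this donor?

Single-cell secretion assays are simplest with cells that respond independently, whereas peptide recall requires antigen presentation. Isolation in wells could therefore suppress the response. Here, however, presentation occurs during five hours in bulk culture, and activated T cells should keep secreting through the following two hours. Losses from washing should be modest.

Mononuclear cells are also a mixture, including monocytes that can bind antibodies or engulf beads. To explain the result, such artefacts would have to rise tenfold with peptide, which is unlikely. Some bystander NK secretion is possible, but should be minor after so short a stimulation.

Counting is adequate as well. If roughly 20,000 wells qualify, there would be about 100 positives against 10 with vehicle. Excluding beadless wells reduces the sample without appreciably biasing the fraction.

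The supported conclusion is that about 0.45% of this donor's mononuclear cells, or roughly 1 in 220 (4,500 per million), secrete detectable interferon-gamma in response to the pool under these conditions. This is a plausible antiviral recall frequency. It is not a percentage of T cells, and it omits specific cells that secrete later or make other cytokines. The 15% PMA/ionomycin response confirms that the assay works and should not be used as a correction factor.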